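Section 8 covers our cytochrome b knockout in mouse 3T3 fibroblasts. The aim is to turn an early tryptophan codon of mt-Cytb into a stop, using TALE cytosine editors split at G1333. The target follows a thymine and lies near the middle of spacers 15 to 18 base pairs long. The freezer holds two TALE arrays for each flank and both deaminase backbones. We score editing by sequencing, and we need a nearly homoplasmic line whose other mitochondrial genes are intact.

1. Locate the cytosine. Tryptophan stops edit the noncoding strand, which for mt-Cytb is the heavy strand.
2. Fuse G1333-C to the light-strand TALEs and G1333-N to the heavy-strand TALEs. This choice matters most, because editing favours the strand opposite the one recognized by the TALE bearing G1333-C. Reversing it can waste a good site.
3. Run one reversed pair alongside, and sequence sorted cells on day seven. The rule comes from a single mouse line, and its advantage needs measuring at each site.
4. Screen the four TALE pairings in the winning orientation across the whole mitochondrial genome. Penalize off-target sites above 5%, since they could confound the phenotype.
5. Divide mean non-target cytosine-to-thymine frequency by that of untreated cells. If the ratio is high, add a hammerhead ribozyme before the polyadenylation signal but after the stop codon, join the monomers with T2A, or do both. Lower expression can bring it to about one. Cloning both halves together may require bacterial DddIA.
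6. Recheck target editing, which may fall, and repeat transfection. Allow about four rounds, or more with weaker editing.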